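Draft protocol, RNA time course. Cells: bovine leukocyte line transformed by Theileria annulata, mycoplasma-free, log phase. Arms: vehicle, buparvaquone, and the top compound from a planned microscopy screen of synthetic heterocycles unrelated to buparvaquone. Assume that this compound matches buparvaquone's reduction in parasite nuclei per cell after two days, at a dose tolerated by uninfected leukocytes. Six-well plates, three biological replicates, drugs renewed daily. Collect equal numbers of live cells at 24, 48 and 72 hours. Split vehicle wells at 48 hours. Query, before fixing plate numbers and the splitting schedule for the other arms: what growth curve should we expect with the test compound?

What does buparvaquone do to these cultures? The parasite drives host proliferation. Buparvaquone damages its respiration, and the transforming signals fade. Host growth usually slows over two or three days, often with some death. It is tempting to copy that curve for the test compound.

But does the screen justify that? It counts parasite nuclei per cell. That number depends on how fast the parasite makes nuclei and how fast host division shares them out. It can fall because the parasite is dying. It can also fall because the parasite stops replicating while the host keeps dividing. Two host divisions could cut the count to a quarter without killing any parasite.

Would a smaller schizont still drive growth? I think it could. Transformation depends on parasite proteins acting on host signaling. A living schizont with fewer nuclei may supply enough of them for several more divisions. Arrest might wait until daughter cells inherit no parasite at all.

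Which kind of hit is this likely to be? The chemistry is unrelated to buparvaquone, so I have no reason to assume a shared target. The readout also rewards compounds that allow dilution. Could direct host toxicity flatten the curve anyway? Tolerance in uninfected leukocytes makes that less likely, although transformed cells may differ. Mycoplasma and a stale starting culture are already excluded.

What happens if we wrongly assume arrest? The unsplit test wells become crowded by 72 hours. Their RNA then reflects spent medium as well as drug action. Collecting equal live cell numbers would not repair that.

My working expectation is continued growth, near vehicle through 48 hours and perhaps slowing by 72. I hold that with moderate confidence, since the mechanism is unknown. Budget test plates as for vehicle, including a split at 48 hours. Confirm the schedule with one three-day pilot of live cell counts once the hit is chosen.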